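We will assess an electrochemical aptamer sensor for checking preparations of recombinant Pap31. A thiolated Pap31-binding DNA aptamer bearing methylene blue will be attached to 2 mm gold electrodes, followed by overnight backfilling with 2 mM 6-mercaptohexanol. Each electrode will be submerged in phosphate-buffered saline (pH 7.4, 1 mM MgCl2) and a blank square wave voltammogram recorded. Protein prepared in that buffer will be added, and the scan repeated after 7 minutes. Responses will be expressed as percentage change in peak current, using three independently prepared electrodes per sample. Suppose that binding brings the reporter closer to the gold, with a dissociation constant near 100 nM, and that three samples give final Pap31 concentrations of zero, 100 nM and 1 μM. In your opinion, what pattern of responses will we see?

The signal depends on how quickly methylene blue exchanges electrons with the gold. Bringing it closer speeds that transfer, so binding should increase the peak current at a square wave frequency that favours the faster, bound state. Expressing each response relative to the same electrode's blank removes much of the variation in electrode area and aptamer loading.

For simple one-site binding, the occupied fraction is the protein concentration divided by the sum of that concentration and the dissociation constant. This gives zero without protein, 0.50 at 100 nM and about 0.91 at 1 μM. Seven minutes is a reasonable time for binding to approach equilibrium at these concentrations, although any lag would lower the 100 nM response somewhat more.

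Could adding the liquid itself change the current and mimic binding? It would have to alter the wetted electrode area, dilute the reporter or change the solution around the DNA. Here the electrode is already submerged, the reporter is tethered to its surface, and the protein arrives in the same buffer, so pH, salt and magnesium stay constant. Brief mixing also has little effect on a surface-bound reporter scanned minutes later. The volume change should therefore be negligible, and the zero sample will show any small drift between scans.

We should see a rising, saturating response. The zero sample should stay near 0% change, 100 nM Pap31 should give about half of the maximum increase, and 1 μM should give about 90% of it. The maximum depends on the aptamer and scan settings, but if it were 40%, for example, the readings would be roughly 0%, +20% and +36%, with some scatter among electrodes. The tenfold step in concentration should thus give only about 1.8 times the response.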